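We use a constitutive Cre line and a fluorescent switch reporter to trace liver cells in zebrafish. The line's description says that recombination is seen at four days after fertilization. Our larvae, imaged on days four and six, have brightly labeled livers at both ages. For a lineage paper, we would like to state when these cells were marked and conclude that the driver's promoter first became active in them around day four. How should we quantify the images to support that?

Images like yours arise whenever recombination precedes the first observation, because the label is permanent and inherited. Published dates likewise reflect the ages examined and the assay's sensitivity. Counting your current images can establish only "by day four."

The gap can be days. In mice, the AMH-Cre line usually cited at embryonic day 14–15 can label essentially all Sertoli cells by day 12.5, with a target protein disappearing about a day later. Documenting its onset requires still younger embryos. That evidence is limited and results vary among labs, so your fish need their own time course.

Examine days one, two and three, with Cre-negative siblings as background controls. Identify liver cells or their precursors using an independent marker and position, and immunostain the reporter to catch weak expression. For each fish, divide labeled marker-positive cells by all marker-positive cells. Keep moving earlier until you find an unlabeled stage.

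Report the interval between the last negative and first positive stages, noting that excision precedes detectable reporter. If you later delete a gene, time its protein loss separately.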